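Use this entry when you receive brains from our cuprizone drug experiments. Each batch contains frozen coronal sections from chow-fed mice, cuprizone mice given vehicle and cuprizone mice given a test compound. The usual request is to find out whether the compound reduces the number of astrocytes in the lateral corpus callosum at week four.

Start with GFAP here, and confirm its coverage before counting.

1. Do not pick S100B for its tidy outlines. Though nearly complete at the demyelinating midline, it can leave around a third of lateral astrocytes unstained.
2. Stain spares from every arm for both markers, SOX10 and DAPI, because that estimate is tentative.
3. In lateral fields, divide each marker's SOX10-negative count by all SOX10-negative cells showing either marker. This exposes what each misses.
4. Keep the marker with consistently high fractions, because uneven losses can masquerade as drug effects.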